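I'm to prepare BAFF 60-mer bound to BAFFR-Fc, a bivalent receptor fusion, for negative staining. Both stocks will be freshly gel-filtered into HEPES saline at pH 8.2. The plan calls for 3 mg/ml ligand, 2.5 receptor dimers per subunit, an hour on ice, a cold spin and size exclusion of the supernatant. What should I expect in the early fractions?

Old aggregates in the stocks would be most people's concern, but fresh gel filtration deals with those.

What catches my eye is the unexamined pellet. If binding changes where a molecule ends up, a cleanup can selectively remove the bound form. That is probably why precipitating serum proteins with acetonitrile weakens metabolite signals: bound metabolites would go down with their carriers.

My complex could likewise go down, leaving empty early fractions that suggest failed binding. With a related receptor fusion, atacicept, BAFF 60-mer precipitates almost completely on ice, yet redissolves at room temperature into intact, coated particles. The mechanism is unknown, so for BAFFR-Fc this is only a suspicion.

I'll chill and rewarm an aliquot first. If it clouds and clears, I'll keep the cold pellet, redissolve it in the same buffer and run size exclusion at room temperature, checking the early peak by gel and microscopy. Only if warming fails will I try dilution, more receptor or a monovalent binder.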